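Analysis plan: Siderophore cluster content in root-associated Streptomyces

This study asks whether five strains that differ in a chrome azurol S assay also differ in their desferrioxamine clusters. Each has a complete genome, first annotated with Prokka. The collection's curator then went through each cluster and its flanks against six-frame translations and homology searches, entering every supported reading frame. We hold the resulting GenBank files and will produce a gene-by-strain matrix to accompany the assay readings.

Run antiSMASH directly on the curated GenBank files, keeping their gene models and locus tags:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir <results> <curated GenBank file>`

Unannotated assemblies would be the right input if these were untouched default Prokka files. Such files lack coding sequences that overlap predicted RNAs, even weak tRNA calls on the other strand, and antiSMASH would show those genes as missing. Here the regions being compared have already been checked against the DNA itself, and any such gene would have been entered. Fresh gene calling is therefore unnecessary.

We will assign equivalent genes across the five strains from protein similarity and position in the cluster, using KnownClusterBlast to relate them to characterised pathways. Apparent absences will receive the customary tblastn confirmation, and each cell will be scored as present, disrupted or absent. The matrix will cover only the curated regions.

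Finally, we will compare the matrix with the assay readings. Any correspondence will be reported as a lead, because regulation and other siderophores can also affect the assay.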